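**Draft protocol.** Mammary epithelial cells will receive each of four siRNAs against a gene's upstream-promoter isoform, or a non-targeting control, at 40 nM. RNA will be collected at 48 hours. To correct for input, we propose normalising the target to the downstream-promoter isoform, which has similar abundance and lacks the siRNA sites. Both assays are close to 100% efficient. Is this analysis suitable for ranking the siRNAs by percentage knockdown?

**Comments.** Unequal amplification would normally be the first query, but your matched efficiencies cover that.

Notice instead that the yardstick comes from the same source as the thing being perturbed. A reference must be indifferent to treatment, and close relatives of a target may respond with it, perhaps through shared regulation.

Your calculation really yields an isoform ratio. A target at 0.4 of control would appear 75% depleted if its sibling rose to 1.6, and only 50% depleted if it sank to 0.8. Equally potent siRNAs could land at opposite ends of your ranking.

Neither a separate promoter nor a missing target site keeps a sibling constant. It often shifts reproducibly, usually less than the target, and which way depends on the siRNA. Revise as follows:

1. Normalise to two unrelated genes verified as stable.
2. Measure both isoforms and a shared region for every siRNA.
3. Perform three independent transfections, each with an additional control transfection for judging noise.
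4. Use 2^(−ΔΔCt) to obtain the target level T and sibling level S, and report both with T/S.
5. Rank potency by T, and call an siRNA isoform-selective only when both T and T/S are clearly below 1.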